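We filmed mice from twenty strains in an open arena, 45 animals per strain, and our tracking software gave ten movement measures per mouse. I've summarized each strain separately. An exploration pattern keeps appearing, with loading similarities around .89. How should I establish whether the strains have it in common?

Your .89 is weak evidence of a difference. Separately estimated components pick up separate noise, and often miss the conventional .95 even when identical underneath and rotated for maximal agreement.

Standardize within strains and fit one simultaneous component model, forcing some loading columns to be equal across strains. Holding the total fixed, increase the number of equal columns from none to all and plot explained variance. Sharing is supported up to the point where fit drops sharply. See whether exploration lies among those columns, remembering that merely similar components can also pass.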